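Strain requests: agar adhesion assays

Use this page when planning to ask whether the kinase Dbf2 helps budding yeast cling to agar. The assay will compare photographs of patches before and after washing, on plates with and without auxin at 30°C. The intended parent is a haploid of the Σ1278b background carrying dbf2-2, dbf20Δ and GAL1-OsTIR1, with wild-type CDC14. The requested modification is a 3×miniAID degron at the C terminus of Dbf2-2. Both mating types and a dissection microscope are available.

Test viability before tagging haploids. In W303 dbf2-2 dbf20Δ cells this tag is lethal uninduced, mainly through insufficient release of Cdc14 from the nucleolus, and the allele CDC14-TAB6-1 restores growth. Whether Σ1278b behaves alike is unsettled, but if so, direct transformation would yield no usable clones.

1. Make a Σ1278b diploid homozygous for dbf2-2, dbf20Δ and GAL1-OsTIR1, and heterozygous for CDC14-TAB6-1. Tag one dbf2-2 copy, leaving the other to support growth.
2. Sporulate and dissect tetrads on glucose at 25°C. Untagged siblings show the background level of spore death.
3. Genotype survivors and infer the dead spores' genotypes, to see whether tagged cells need CDC14-TAB6-1.
4. If tagged spores thrive without it, including uninduced at 30°C, omit it, because it deregulates Cdc14.
5. If they need it, keep it in every adhesion control and confirm that galactose plus auxin still stops growth.
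6. If they die either way, change the tag position, allele or depletion method.
7. With a viable strain, confirm depletion by western blot, since halted growth cannot establish it, then begin the washing assays.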